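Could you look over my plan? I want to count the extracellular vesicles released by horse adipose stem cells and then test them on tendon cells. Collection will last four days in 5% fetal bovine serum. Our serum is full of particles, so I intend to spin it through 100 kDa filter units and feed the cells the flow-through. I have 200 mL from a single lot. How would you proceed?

I would clear the serum with polyethylene glycol (PEG). Your filters hold back most serum protein, growth factors included, so the cells may stay alive while dividing slowly and giving you fewer vesicles. Going up to 10% serum is no dependable rescue. PEG removes a similar share of particles and leaves roughly four times as much protein.

Add 50 mL of sterile 50% w/v PEG 6000 to your 200 mL, which gives 10% PEG. Leave it overnight at 4°C, then spin at 1,500 × g for 30 minutes. Sterile-filter the supernatant and use it at 5%. That supplies the equivalent of 4% original serum and up to 0.5% PEG.

The recipe has little validation, so first count your horse cells over four days beside cultures in untreated serum, matched for that dilution. A viability stain cannot answer this question.

At harvest, process cell-free medium identically and subtract its particle count. Give the tendon cells that blank and a PEG-only control too, because the effects of leftover polymer are unknown.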